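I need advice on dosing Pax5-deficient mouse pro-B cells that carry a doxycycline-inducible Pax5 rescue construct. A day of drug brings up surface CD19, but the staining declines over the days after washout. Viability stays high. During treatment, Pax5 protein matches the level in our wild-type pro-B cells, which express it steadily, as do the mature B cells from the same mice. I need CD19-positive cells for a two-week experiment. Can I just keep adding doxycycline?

Yes, keep the drug on. Repeated induction becomes a concern when a factor normally appears briefly to specify a fate and then shuts off. Etv2 in zebrafish is such a factor, and repeated pulses can erase the reporter response that a single pulse produces. Your wild-type cells, however, express Pax5 steadily, because it maintains B cell identity, and your construct restores it to the same level. Continuous dosing reproduces the normal state. The decline of CD19 after washout is just what you would expect when a target loses its activator.

Use the concentration you have already matched to wild type, and supply fresh doxycycline every two days and whenever you split the cells. Keep their usual growth factors in the medium. Begin the experiment once CD19 staining has reached a plateau, and continue dosing through the final harvest.

Carry uninduced cells as the negative control and drug-treated wild-type cells as the reference. Check CD19 and viability at each passage, and confirm near the end that Pax5 protein is still at the intended level.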